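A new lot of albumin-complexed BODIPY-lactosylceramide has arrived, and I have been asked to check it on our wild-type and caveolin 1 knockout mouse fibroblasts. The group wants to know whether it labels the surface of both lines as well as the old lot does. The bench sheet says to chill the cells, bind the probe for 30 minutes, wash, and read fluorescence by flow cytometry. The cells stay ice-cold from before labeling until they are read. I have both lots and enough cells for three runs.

With these two lines, I should ask whether a short labeling could hide something. It can when the question concerns sorting inside the cell. Caveolae bud slowly and other routes probably dominate early uptake, so lysosomal accumulation in knockouts emerges after hours of lipid excess. For that question I would load 5 µM probe for 3 hours at 37 °C and chase for 1 hour. Results differ between labs, so I would also have to confirm the effect in our clones.

These cells are never warmed, however. Endocytosis is essentially stopped, and all I need to measure is incorporation at the surface. A long, warm incubation would mix internal lipid into that signal. The bench sheet is right as written.

I will label both lines with each lot at the same concentration and cell density, gate on live single cells, and subtract the median fluorescence of unlabeled cells. Then I will divide the new lot's signal by the old lot's for each line. Ratios near one, within run-to-run variation, will mean the new lot passes.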